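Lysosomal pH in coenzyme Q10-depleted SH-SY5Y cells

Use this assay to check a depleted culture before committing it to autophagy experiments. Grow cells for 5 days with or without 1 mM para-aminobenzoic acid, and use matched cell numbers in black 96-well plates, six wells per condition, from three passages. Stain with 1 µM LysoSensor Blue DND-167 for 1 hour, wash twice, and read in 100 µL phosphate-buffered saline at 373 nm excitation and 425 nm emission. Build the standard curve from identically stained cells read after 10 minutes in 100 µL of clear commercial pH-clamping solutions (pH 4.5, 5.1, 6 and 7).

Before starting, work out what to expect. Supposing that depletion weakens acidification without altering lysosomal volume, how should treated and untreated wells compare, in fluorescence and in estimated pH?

Let's start with the dye. DND-167 is a weak base with a pKa near 5.1, so it collects in acidic compartments and brightens when protonated. If we weaken acidification at constant lysosomal volume and cell number, we retain less dye and a smaller fraction of it glows. Both effects lower the signal.

Could the calibration solutions have a different background from saline? They are clear, used at the same volume and read in the same black plates, so we expect any difference to be small beside the stained-cell signal. It would have to be a sizeable fraction of the curve's span to shift our estimates much. Even then, both conditions are read in saline against the same curve, so a common offset would leave their order intact. Cell-free wells of each solution would show any such offset.

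We should therefore expect the para-aminobenzoic acid wells to be dimmer than untreated wells. Because the standard curve falls as pH rises, they will give a higher estimated pH. Untreated cells should lie towards the acidic end, roughly pH 4.5 to 5, with depleted cells above them, although absolute values become less precise beyond about pH 6, where the curve flattens.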